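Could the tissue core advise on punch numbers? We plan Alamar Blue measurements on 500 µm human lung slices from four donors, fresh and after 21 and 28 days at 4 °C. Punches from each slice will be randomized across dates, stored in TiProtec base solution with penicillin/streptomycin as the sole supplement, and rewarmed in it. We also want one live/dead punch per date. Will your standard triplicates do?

Regional differences within the lung are the common worry, but your randomization spreads those across dates.

We did stop at the long storage, during which tissue can go on looking healthy while its function fails. When TiProtec contains the iron chelators deferoxamine and LK 614, activity falls to about a tenth of fresh by day 28 despite respectable staining, and extra replicates would not restore it. That added loss requires the chelators, and your base solution receives only antibiotics. Expect the ordinary decline, to roughly 60% at three weeks and half at four, both readily measurable.

Standard triplicates will do. Three assay punches and one for imaging on each of three dates make twelve per donor, so please book 48.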